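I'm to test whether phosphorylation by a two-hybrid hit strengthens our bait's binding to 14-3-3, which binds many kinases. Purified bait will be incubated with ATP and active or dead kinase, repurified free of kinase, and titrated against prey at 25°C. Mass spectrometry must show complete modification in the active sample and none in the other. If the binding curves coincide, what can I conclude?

Poor phosphorylation is the obvious worry, but the mass spectra will dispose of it.

I am removing catalysis and reading only association, and that misleads whenever another connection can keep partners together. In yeast, a dead kinase can probably span bait and prey, so growth leaves phosphorylation undetermined until active and dead forms are compared in mammalian phosphorylation and binding assays. But a kinase must be present to span anything, and mine will be gone before the prey arrives.

I can therefore read this comparison in the ordinary way. I'll fit replicate curves and compare affinities. If they agree, I'll report that phosphorylation by this kinase does not detectably strengthen binding between these purified proteins.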